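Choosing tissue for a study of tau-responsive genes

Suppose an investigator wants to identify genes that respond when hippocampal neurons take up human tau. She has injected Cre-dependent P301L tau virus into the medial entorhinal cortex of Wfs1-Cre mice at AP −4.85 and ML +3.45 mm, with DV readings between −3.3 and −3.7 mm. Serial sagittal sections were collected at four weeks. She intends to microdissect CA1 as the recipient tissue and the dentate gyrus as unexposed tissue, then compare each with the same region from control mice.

Sort the brains by injection depth before calling either region exposed or unexposed. Locate the center and ventral edge of each entorhinal injection without looking at the hippocampus, and keep dorsal and ventral cases apart through sequencing.

The original plan assumes that Wfs1 neurons deliver tau only to CA1. That is a fair expectation at DV −3.3 mm. At −3.7 mm, however, the same driver gives dentate spread and weaker CA1 labeling. Pooling would dilute the CA1 response and put tau into the supposedly unexposed samples.

Next, stain adjacent sections for human tau. In both subfields, count somata at least twice as bright as negative neurons in the same image, and divide by area. Subtract dentate density from CA1 density. Expect a positive value dorsally and, less confidently, a negative one ventrally. Use dorsal cases with little dentate tau for the intended comparison.

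Support for this depth effect is slender and establishes no sharp boundary, so judge intermediate placements cautiously. Reporter injections at both depths will show where the axons end in your colony.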